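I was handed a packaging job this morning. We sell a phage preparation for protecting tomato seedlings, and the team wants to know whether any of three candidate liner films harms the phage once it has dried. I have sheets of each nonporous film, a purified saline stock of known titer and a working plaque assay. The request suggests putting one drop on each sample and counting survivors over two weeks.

Will those drops cover equal areas? If one film beads them, its deposits will be denser and may last longer for that reason alone. I need equal infectious units per wetted square millimeter. I'll photograph footprints against a ruler, then try spreading equal doses and volumes over equal areas. If they retract, I'll set each concentration to target density × footprint / volume and report doses and drying times. I'm borrowing this reasoning from glass, so each film also gets a tenfold lower density to show how much it matters here.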